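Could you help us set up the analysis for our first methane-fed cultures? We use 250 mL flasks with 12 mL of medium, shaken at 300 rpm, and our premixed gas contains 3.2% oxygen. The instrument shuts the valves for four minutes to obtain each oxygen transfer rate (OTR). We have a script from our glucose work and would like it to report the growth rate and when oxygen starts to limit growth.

Most people would have the script detect the plateau and fit everything before it. With your gas, expect a gradual approach lasting hours, so that rule would give a late onset and a low growth rate. Headspace oxygen declines while the valves are shut and as the culture respires faster, which reduces the driving force for transfer.

The most important change is to fit only the interval where ln(OTR) is linear in time. Report the first sustained departure as the start of slowing, and list the plateau time separately.

Have the script also estimate fractional depletion as OTR × liquid volume × closure time × RT / (oxygen partial pressure × gas volume), in consistent units. Plot the raw oxygen too, since this formula misses drift across cycles. Depletion is not a proven cause of rounding, and a small value does not rule out a shoulder.

Before attributing the slowing to oxygen, check that larger fills bend earlier and plateau lower, that methane uptake stays well below its transfer capacity, and that extra nitrate leaves the bend in place.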